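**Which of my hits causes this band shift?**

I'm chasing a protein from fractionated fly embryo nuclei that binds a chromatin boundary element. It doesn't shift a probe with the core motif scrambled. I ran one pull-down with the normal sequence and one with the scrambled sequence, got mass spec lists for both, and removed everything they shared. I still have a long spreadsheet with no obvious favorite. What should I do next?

Such lists arise because DNA beads collect many sticky proteins, while some real factor reaches the control. Your subtraction may have deleted it.

Split fresh material between scrambled and normal beads, then move each supernatant onto unused beads carrying the other sequence. Both samples are now precleared, and the control has already lost its factor. Analyze those second eluates, ranking enriched proteins by spectra and distinct peptides. This isn't widely validated, so first confirm that only the final eluate from normal beads shifts your probe.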